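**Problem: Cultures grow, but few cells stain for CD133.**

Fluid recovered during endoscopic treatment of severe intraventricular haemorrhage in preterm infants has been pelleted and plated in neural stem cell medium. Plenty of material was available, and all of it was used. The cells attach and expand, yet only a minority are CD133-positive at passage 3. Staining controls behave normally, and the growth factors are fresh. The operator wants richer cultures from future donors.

Start each culture solely from the bloody cerebrospinal fluid withdrawn before irrigation. Using everything seems economical, but nearly all of that volume is lavage. Cultures from lavage tend to be about a quarter CD133-positive at passage 3, whereas the initial fluid gives nearer two thirds. Pooling probably pulls the proportion down, and stem cell medium cannot be relied on to restore it.

1. Have the surgeon attach a 50 mL syringe to the outflow channel and aspirate with minimal suction before admitting any Ringer's solution.
2. Cap the syringe and mark it "first draw".
3. Promptly centrifuge its contents alone at 370 × g for 10 minutes, then plate on a Matrigel-coated surface in your complete medium.
4. Give any lavage kept as a reserve its own tubes and flasks.

For cultures already expanded, magnetic CD133 sorting can raise purity.

This advice rests on limited experience and concerns purity, not total yield. Because a low value can also reflect the donor, confirm the cause by growing both fluids separately from the same infants and staining at matching passages.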